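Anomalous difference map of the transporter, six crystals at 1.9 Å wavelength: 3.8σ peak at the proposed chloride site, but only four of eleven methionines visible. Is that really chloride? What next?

It could well be chloride, but this map doesn't establish it. At 1.9 Å, chlorine scatters only slightly more anomalously than sulfur (about 1.0 versus 0.8 electrons), so with seven methionines missing you are near the detection limit. A 3.8σ peak at a site predicted beforehand is encouraging, provided few unexplained peaks are as high, but it doesn't identify the element.

First improve the existing map. Cluster the six datasets, drop clear outliers and damaged frames, and calculate maps at cutoffs of 3.5 to 5 Å with ANODE or Phaser's log-likelihood gradient method. Scaling errors can bury differences this small, so if the methionines stay weak, see whether remerging with local scaling and anomalous weighting in phenix.scale_and_merge brings them up. A real peak should strengthen along with the methionines. Check the coordination too: chloride usually sits 3.0 to 3.4 Å from amides, hydroxyls or basic side chains, whereas oxygens at 2.4 or 2.8 Å suggest calcium or potassium.

The best next experiment is bromide substitution. Soak or cocrystallize with 50 to 200 mM bromide replacing the chloride, including in the cryoprotectant, and collect at about 0.915 Å. Bromine gives nearly four times the signal, and a peak that largely disappears below the edge confirms a halide site.

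If bromide doesn't bind, chloride remains possible. Collect on a long-wavelength vacuum beamline near 2.75 Å, or on either side of the chlorine edge at 4.4 Å for direct identification. Until then, describe it as a putative chloride.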